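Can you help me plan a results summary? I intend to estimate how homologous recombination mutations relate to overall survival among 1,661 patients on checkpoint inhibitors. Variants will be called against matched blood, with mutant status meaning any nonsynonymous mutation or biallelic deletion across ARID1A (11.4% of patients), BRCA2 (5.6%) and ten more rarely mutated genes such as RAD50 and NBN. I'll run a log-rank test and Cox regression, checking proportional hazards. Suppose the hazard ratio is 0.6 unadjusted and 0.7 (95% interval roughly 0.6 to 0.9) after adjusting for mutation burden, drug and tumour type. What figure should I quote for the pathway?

If this summary proved wrong despite clean variant calls and proportional hazards, I'd look first at the gene grouping, which neither check examines. ARID1A is a chromatin remodeller with roles beyond repair, so could it carry the whole association?

It accounts for about 190 patients, and BRCA2 for about 93. With ten rarer genes and some overlap, I'd roughly estimate 350 to 450 carriers, about half with ARID1A mutations. If the others had no association, ARID1A would need an adjusted hazard ratio near 0.45 to 0.5 to pull the pool to 0.7. That is a very large effect for a mixture of drivers and passengers after accounting for tumour type and burden. It may contribute, but I doubt it explains everything, and a refit without it would show how much.

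I'd also consider that heavily mutated tumours hit any gene list more often. The shift from 0.6 to 0.7 is consistent with some such confounding, which is why the adjusted figure is the appropriate one.

I would quote the adjusted hazard ratio of 0.7 (95% interval roughly 0.6 to 0.9), meaning about a 30% lower hazard of death among treated patients with an alteration in this twelve-gene set. I'd list the genes, call it an association, and give 0.6 only as the unadjusted value.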